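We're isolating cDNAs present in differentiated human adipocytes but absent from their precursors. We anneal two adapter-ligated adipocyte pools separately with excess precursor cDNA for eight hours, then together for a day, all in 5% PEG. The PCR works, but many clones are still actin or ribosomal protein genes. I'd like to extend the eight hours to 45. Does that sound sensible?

Yes, provided you also increase PEG to 15% for the second hybridization. When you put the pools together, add 2.5 µl of 55% PEG per 10 µl, skip denaturation, and incubate for 24 hours.

Prolonged annealing leaves single strands too dilute to form enough of the two-adapter hybrids that PCR requires, and PEG restarts their pairing. At 5% throughout, exceeding roughly 18 hours can cost you the entire library. That cutoff is uncertain for your cells, so compare yield and marker enrichment at several durations, with and without extra PEG.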